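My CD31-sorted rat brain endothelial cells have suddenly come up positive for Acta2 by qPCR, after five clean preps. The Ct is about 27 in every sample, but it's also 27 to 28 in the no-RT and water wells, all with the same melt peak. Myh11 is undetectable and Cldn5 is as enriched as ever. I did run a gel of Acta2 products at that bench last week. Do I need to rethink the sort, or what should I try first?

Leave the sort alone. This is almost certainly Acta2 amplicon carryover, probably from last week's gel. The water wells give the same Ct and melt peak without any cellular material, while Myh11 and Cldn5 say your purity is unchanged.

1. Discard the working Acta2 primers, water and opened master mix. Such uniform Cts point to a contaminated shared reagent, and replacing these is usually cheaper than finding the culprit.
2. Clean the bench, racks and pipette exteriors with fresh 10% bleach for 10 minutes, then rinse with water. Ethanol won't destroy DNA.
3. Set up elsewhere with filter tips, a clean coat and pipettes that have never handled PCR products. Run several water controls and a positive control, added last.
4. Once the blanks are clean, rerun your cDNA with its no-RT controls. If it is still positive, remake it from stored RNA with fresh reagents, since the cDNA may be contaminated too.

If the blanks stay positive, order new primers for a different Acta2 region, which cannot amplify the old product. Primer dimer is less likely, and a melt peak matching your positive control would argue strongly against it.

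From now on, keep gels away from PCR setup. A dUTP/UNG master mix helps prevent a recurrence, but won't remove existing amplicons made without dUTP.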